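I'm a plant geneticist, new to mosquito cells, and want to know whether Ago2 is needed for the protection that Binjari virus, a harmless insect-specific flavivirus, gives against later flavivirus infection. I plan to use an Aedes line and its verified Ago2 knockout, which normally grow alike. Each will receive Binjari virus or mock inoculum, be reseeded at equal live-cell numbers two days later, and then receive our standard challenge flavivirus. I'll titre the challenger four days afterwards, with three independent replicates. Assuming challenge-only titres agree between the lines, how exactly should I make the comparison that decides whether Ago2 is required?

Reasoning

The natural comparison is the drop in log challenger titre caused by Binjari in each line, followed by a test of whether those drops differ. Matching challenge-only titres removes the worry that the knockout is simply more permissive to the challenger, and similar growth argues against a general fitness defect.

Neither tells us how the knockout fares while carrying Binjari, however. Ago2 is central to antiviral RNA interference in mosquitoes, and the virus may be harmless partly because that pathway restrains it. Without Ago2, it could accumulate further and slow or kill the cells. Reseeding equalises live numbers on day two, but leaves four days for the cultures to diverge. A sick knockout culture would yield little challenger, which would look like preserved protection and could lead you to dismiss Ago2 wrongly. Extra Binjari could also compete more strongly with the challenger. I consider this a substantial risk, though I can't predict its size in your line.

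I would therefore add parallel Binjari-only and mock wells for both lines, reseeded identically, and follow live-cell counts and Binjari RNA through to harvest. Then calculate mock minus Binjari log titre for each line within each replicate, and estimate the parental minus knockout difference with its confidence interval. This is the genotype by pretreatment interaction.

Clearly weaker protection in the knockout supports a contribution from Ago2, and its disappearance supports a requirement. Retained protection, with a reasonably narrow interval, argues that Ago2 is dispensable only if the Binjari-infected knockout stays as healthy as its parent, and a higher Binjari load could still conceal a partial role. If those cells decline, treat the result as inconclusive, since dividing titre by cell number cannot correct for sick cells.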